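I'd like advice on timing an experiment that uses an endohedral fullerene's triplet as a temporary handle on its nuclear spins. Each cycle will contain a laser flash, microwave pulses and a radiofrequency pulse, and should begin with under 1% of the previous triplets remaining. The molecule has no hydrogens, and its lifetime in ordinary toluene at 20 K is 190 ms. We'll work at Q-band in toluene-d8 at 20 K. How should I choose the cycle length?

The reset depends on a slow process whose speed you know only in another medium. An excited state empties through all its exits at once. If those within the molecule are all inefficient, a small leak into the surroundings helps to set the lifetime, and a mild change of medium can shift it considerably.

Here the whole decay amounts to about 5 s⁻¹, and ordinary toluene may supply a quarter of that, probably through its C–H vibrations. The 190 ms figure suggests a cycle of 0.88 s. In your glass, that could leave 3 to 4% of the triplets behind, carrying spin populations prepared by the previous cycle into one that you believed was fresh.

Deuterating just the frozen solvent can extend such a lifetime by about a third, although the fullerene has no hydrogen to exchange. Treat that as a rough allowance, and assume 270 ms for now. Survival below 1% takes just over 4.6 lifetimes, or about 1.25 s.

Before fixing the sequence, run at 0.5 Hz and record the echo at delays out to 1.5 s. The slow absorptive component gives the lifetime, provided spin–lattice relaxation is much faster. Recalculate the cycle from that value, and check that doubling the wait leaves the signal per shot unchanged.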